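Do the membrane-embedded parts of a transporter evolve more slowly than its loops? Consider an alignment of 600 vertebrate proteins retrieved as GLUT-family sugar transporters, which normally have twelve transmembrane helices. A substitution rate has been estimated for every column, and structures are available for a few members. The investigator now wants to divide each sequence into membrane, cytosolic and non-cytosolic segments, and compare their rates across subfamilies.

The usual approach is to label the segments with whichever predictor leads a general benchmark. Its flaw is that benchmarks exclude close relatives, while this alignment is full of them. One missed helix can be missed hundreds of times, putting membrane sites into the loop class and potentially swapping the sides assigned to other loops. Accuracy within a family can fall by tens of percentage points, even for a profile-based tool applied to a well-known fold.

The labels must therefore be established before the rates are compared. Begin with curated annotations, estimating how many retrieved entries really should have twelve helices. Cut off any transit or signal peptides, and require an N-terminus exposed by signal peptide removal to be non-cytosolic.

Next comes the most important step. Run several predictors built on different algorithms, and measure their per-protein accuracy on well-characterized transporters from every large subfamily. A ranking borrowed from another collection cannot replace this measurement.

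Then bring in experimental topology. A homolog qualifies if it exceeds 40% identity, has more than 80% of the query's length, and aligns across all helices. Combine the sources at each residue as follows.

Support for a label = summed weight of sources giving that label / total weight.

A predictor's weight is its accuracy, between 0 and 1, and experimental evidence receives about 20. Supply the supports as constraints to a topology hidden Markov model. Average the posterior probabilities of the labels on its best path to obtain a reliability, taking about 0.85 as a provisional threshold to recalibrate locally. Review low scores, divided votes and departures from twelve, and only then group the rates by segment.

Support for this procedure at the family level is mixed, and it rests on GPCR helix counts from older programs. A correct count also does not guarantee correct boundaries, so check both against the available transporter structures.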